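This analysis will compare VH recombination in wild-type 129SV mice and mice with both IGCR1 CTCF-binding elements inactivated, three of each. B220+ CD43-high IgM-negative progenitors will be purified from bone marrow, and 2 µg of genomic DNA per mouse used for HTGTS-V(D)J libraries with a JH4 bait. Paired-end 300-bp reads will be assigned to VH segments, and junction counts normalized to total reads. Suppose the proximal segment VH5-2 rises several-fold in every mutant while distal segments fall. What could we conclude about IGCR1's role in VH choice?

The comparison assumes that what happens to a junction after it forms is similar in both genotypes, so selection is the first thing to consider. Cells making a heavy chain that pairs with surrogate light chain expand, and this need not cancel when the starting repertoires differ. However, your CD43-high, IgM-negative gate enriches for cells before most of that expansion. VH5-2, also called VH81X, tends to pair poorly and is disfavoured afterwards. For selection to explain the result, a noncoding mutation would have to give these cells a several-fold relative advantage, or the wild-type sorts would need far more pre-B contamination. Both are unlikely with matched gates. You can check in the existing reads, since the shift should persist among nonproductive junctions.

The denominator also deserves thought. A large VH5-2 gain can lower every other segment's share without changing its frequency per cell. Total JH4-bait reads, provided they retain germline and DJH reads, approximate the alleles sampled, so this effect is much smaller than when normalizing to VDJH junctions alone. Some distal loss could still arise because proximal joining uses up DJH substrates, but that would be a real change in VH choice. Segment-specific recovery biases should largely cancel, as you are comparing the same segment with the same bait, assuming the mutant locus is also 129-derived.

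You could conclude that the IGCR1 CTCF-binding elements normally restrain recombination to proximal VH segments, especially VH5-2, and thereby allow a broader repertoire that includes distal segments. Report the nonproductive junctions and the DJH-to-VDJH proportions alongside the main result. The pattern fits IGCR1 acting as a barrier between the recombination centre and proximal VH segments, although these counts do not establish the looping mechanism, show that IGCR1 directly promotes distal joining, or separate the contributions of the two elements.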